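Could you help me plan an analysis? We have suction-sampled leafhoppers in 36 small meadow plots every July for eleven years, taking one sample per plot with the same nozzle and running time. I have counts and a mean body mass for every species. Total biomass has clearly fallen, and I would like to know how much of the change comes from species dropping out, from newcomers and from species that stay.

Each catch is a chance draw from the plot, so scarce leafhoppers come and go in your records even when nothing changes. You need a baseline for that turnover, built within each catch. Pooling two years and reshuffling with their totals fixed would reproduce any across-the-board decline, which you would then subtract as noise.

1. For each catch of N individuals, draw k from a Poisson distribution with mean N/2, redrawing if either half would be empty. Put k random individuals, without replacement, in A and the rest in B.

2. Partition A against B and B against A. Loss is minus the biomass of species unique to the first, gain is the biomass of those unique to the second, and the remaining change belongs to shared species. These are your lag-zero values.

3. Compare years with those same halves, A with A and B with B. This is essential, because halves miss more species than whole catches. Report biomass per half-sample.

4. Start from each of the first five years, keep lags with at least two year pairs, and try other starting windows.

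5. Regress each component on lag, including zero, with random effects for plot, starting year and comparison year. Use sign(x)√|x| if residuals are heavy-tailed. Departure from lag zero is your signal.

6. Fit this to 1,000 random subsets, each using any plot-year only once. Report the median and the 2.5th and 97.5th percentiles.

Then refit without lag zero to see whether it alone creates the trend, and without species found in under 10% or 30% of plots. Plot the lag-zero values and coverage, roughly 1 − singletons/N, against year.

Evidence that halves match field replicates is limited, and clumping could make them understate noise, so check against duplicate samples if you can. They also miss weather effects on catchability, and a lost species may merely be too scarce to catch.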